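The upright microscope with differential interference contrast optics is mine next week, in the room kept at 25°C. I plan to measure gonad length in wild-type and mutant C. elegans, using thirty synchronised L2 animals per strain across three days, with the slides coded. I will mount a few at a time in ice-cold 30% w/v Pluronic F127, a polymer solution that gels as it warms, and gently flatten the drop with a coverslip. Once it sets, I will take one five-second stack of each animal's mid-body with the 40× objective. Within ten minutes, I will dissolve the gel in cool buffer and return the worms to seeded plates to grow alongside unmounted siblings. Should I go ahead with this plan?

Cold is the first thing the worms will meet, but a small drop on glass at 25°C warms very quickly. Cold injury in C. elegans generally takes far longer exposure, and a brief chill is negligible against a larval stage lasting hours. At 30%, Pluronic F127 gels well below room temperature, so the mount should set and stay firm. Slight head movement or pharyngeal pumping should hardly affect a five-second stack of the mid-body.

Once the animals are enclosed, we might wonder whether they lose water or run short of oxygen. With a molecular mass near 12,600, the polymer is only about 24 millimolar. Concentrated polymers exert considerably more osmotic pressure than that figure suggests, but the cuticle slows water loss and exposure lasts under ten minutes, so appreciable shortening of the gonad is unlikely. A few tiny larvae use little oxygen, and it diffuses readily through a gel that is mostly water.

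The light must also pass through the gel, which could matter because differential interference contrast depends on polarisation. However, F127 micelles pack into a clear, optically isotropic phase with a refractive index only modestly above that of water, so a thin layer should preserve contrast. An L2 gonad is tens of micrometres long and fits comfortably within a 40× field. Flattening is gentle and the slides are coded, so handling should not favour either strain.

On recovery, cooling and dilution break up the gel, and the traces of polymer carried onto the plates are essentially harmless. The worms will have missed only minutes of feeding. Their images will already have been collected, and growing them alongside unmounted siblings would reveal any lasting effect of mounting.

We can be fairly confident that none of these effects will distort the comparison or harm the animals, so go ahead as planned next week.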